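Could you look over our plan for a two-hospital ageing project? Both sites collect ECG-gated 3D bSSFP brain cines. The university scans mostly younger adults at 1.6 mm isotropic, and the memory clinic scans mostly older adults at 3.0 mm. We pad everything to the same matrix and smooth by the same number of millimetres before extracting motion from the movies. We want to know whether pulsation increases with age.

First, move the clinic to 1.6 mm acquisition. In phase-based optical flow, voxels above about 1.8 mm can exaggerate displacement despite your padding and smoothing, which could mimic an age effect. Motion is deduced from brightness, so mixing tissue with fluid may add false movement instead of diluting real movement. The evidence is too limited to supply a correction. Send one volunteer through both existing protocols twice, and compare the gap between protocols with that between repeats. Meanwhile, analyse age within each site only.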